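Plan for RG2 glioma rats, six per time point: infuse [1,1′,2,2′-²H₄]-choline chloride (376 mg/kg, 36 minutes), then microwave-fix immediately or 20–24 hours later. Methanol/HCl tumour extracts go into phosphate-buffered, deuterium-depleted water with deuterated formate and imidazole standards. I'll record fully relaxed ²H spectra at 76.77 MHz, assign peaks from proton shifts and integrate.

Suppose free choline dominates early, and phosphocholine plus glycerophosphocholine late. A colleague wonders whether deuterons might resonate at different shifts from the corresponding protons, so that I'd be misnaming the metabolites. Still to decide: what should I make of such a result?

Chemical shift reflects the electron shielding around a nucleus, which barely changes when deuterium replaces hydrogen. Shifts in ppm therefore carry over, although separations in hertz are about 6.5 times smaller at the same field.

Could the remaining isotope effect swap assignments? It amounts to roughly a few hundredths of a ppm at most, and it acts similarly on all three metabolites because they carry the same labelled unit. Their oxygen-bearing methylenes lie near 4.05 ppm for choline, 4.17 for phosphocholine and 4.31 for glycerophosphocholine. Those gaps are several times larger, and the order is preserved. The buffer steadies phosphocholine's shift, and the internal standards anchor the scale.

The proton-based assignments are sound. Early tumour label is mainly choline that has been delivered but not yet metabolised. By 20–24 hours, the soluble label is mainly in phosphocholine, formed by choline kinase, and glycerophosphocholine, formed through phosphatidylcholine turnover. I can integrate as planned and report uptake followed by retention as choline metabolites.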